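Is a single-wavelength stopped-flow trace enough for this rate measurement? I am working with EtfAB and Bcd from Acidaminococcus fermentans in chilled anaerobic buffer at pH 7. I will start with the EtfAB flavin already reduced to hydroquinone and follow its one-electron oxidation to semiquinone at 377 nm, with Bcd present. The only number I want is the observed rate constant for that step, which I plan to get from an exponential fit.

Anionic semiquinone absorbs more strongly at 377 nm than hydroquinone does, and an observed rate constant comes from the time course of that change, whatever its height. Your measurement is suitable.

The difficulty with these proteins arises when you reduce oxidized EtfAB with one equivalent of NADH in the presence of Bcd and want the amount of radical. That trace stays nearly flat even though about one semiquinone per EtfAB forms, so the yield calls for calibrated electron paramagnetic resonance.

You are starting from hydroquinone and asking only how fast semiquinone appears. That step can be timed at 377 nm with Bcd present. Even if the bound radical absorbs somewhat less, this would alter the amplitude, which your fit leaves free.

Keep the instrument anaerobic, collect several shots, and fit the rising phase to A(t) = A_final − ΔA × exp(−kt), letting all three parameters vary. Inspect the residuals as you would for any kinetic fit, and report k with its spread across shots.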